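When silencing a nerve weakens a response, was all of the loss neural? Capsaicin is used to silence sensory nerves around blood vessels, but the peptide it releases can also curb nitric oxide production in the vessel lining. Both losses get called neural, and the routine control looks normal because other dilating signals compensate.

In general, a treatment that alters two routes to an outcome gives one route the credit for both, and a control helps only if it can detect the second.

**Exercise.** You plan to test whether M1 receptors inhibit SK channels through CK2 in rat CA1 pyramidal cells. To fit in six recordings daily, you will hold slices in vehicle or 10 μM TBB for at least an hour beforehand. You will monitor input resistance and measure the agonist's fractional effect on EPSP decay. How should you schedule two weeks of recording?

**Solution.** Decay, like dilation, has more than one determinant for a pretreatment to disturb. TBB corresponds to capsaicin, SK regulation to the nerves, and another conductance, possibly NMDA receptors, to nitric oxide. Input resistance is the reassuring control, since it can stay constant throughout.

TBB alone can lengthen decay by roughly 40% in twenty minutes, and can cause some slowing even with SK blocked. This would happen unseen in your holding chamber and vanish on normalization. The agonist could then look blocked while still inhibiting SK current, falsely implicating CK2.

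Because labs' findings differ, give the first three days to 20–30 minute TBB wash-ins, alone and after apamin. Slowing in apamin reveals an SK-independent action. Give the remaining days to interleaved vehicle and inhibitor recordings of tail current, stepping from −50 to +10 mV for 100 ms in TTX and XE-991. Allow time in every cell for baseline, agonist and 100 nM apamin, so that you can compare how much apamin-sensitive current survives.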